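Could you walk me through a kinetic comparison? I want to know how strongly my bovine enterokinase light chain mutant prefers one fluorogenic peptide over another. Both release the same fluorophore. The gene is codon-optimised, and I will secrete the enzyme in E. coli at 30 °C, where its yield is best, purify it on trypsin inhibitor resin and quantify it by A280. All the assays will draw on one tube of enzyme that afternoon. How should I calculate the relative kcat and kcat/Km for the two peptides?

An apparent kcat comes from fitting initial rates to obtain Vmax and dividing by the enzyme concentration, which A280 gives as total protein, active or not. That can mislead when you compare separate preparations. With this enzyme, preparations made with different codon usage or expression temperatures can differ severalfold in apparent kcat, even after affinity purification.

Both of your peptides, however, will meet enzyme from the same tube. There is no difference in production between the two sides of your comparison, and the active fraction cancels in the ratio. The ordinary procedure is right.

1. Make a standard curve of free fluorophore in assay buffer, so that you can convert fluorescence into product concentration. Check whether either peptide dims the signal at high concentration, and correct for it if so.
2. Choose an enzyme concentration that gives linear progress curves while consuming less than about a tenth of the substrate. Check that halving the enzyme halves the rate.
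3. Prepare about eight concentrations of each peptide, from roughly one fifth of its Km to five times its Km if solubility allows. Keep the buffer, solvent content and assay temperature constant.
4. Run both series in triplicate on one plate, using one working dilution of enzyme. Include enzyme-free blanks at every substrate concentration.
5. Subtract the blank slopes and fit each series by nonlinear regression to v = Vmax[S]/(Km + [S]). If a curve does not approach saturation, report only kcat/Km for that peptide, from the low-substrate slope divided by enzyme concentration.
6. Calculate kcat = Vmax/[E], and describe the absolute values as apparent because [E] is total protein.
7. For peptides A and B, calculate relative kcat as Vmax(A)/Vmax(B). Calculate relative kcat/Km by dividing Vmax/Km for A by Vmax/Km for B.

Report both ratios with confidence intervals, and take the kcat/Km ratio as your measure of substrate preference.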